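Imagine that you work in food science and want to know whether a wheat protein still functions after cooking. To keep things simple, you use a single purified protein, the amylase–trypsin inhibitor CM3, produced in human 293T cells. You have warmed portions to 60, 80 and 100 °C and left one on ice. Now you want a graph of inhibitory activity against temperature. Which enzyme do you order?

Most of you said amylase or trypsin, and you could end up with four zeros, including the tube on ice. The family earned its name from grain extracts. CM3 made in human cells can lack both activities, and so can 0.19, CM1 and CM3 made in Pichia. Nobody is sure why, although CM3 normally sits in a tetramer with partners that you have left out.

Order α-glucosidase, which human-cell CM3 can inhibit. Support for that is slim, so check your unheated protein first. You want inhibition that rises with dose, inhibition by acarbose, and none from a mock purification. If CM3 does nothing, try the enzyme from another source.

Then preincubate dilutions of each portion with the yeast enzyme in matched buffer, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and follow the yellow color at 405 nm. Subtract the no-enzyme slopes, find the dose that halves the rate, and plot 100 × IC50(unheated) / IC50(heated). And remember that this graph cannot tell you whether cooked wheat is less allergenic.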